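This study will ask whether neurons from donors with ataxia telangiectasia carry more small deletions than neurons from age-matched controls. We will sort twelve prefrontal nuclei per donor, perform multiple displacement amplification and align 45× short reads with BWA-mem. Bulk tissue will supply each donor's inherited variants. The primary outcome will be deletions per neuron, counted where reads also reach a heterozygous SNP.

Calling rules will be settled before groups are compared. Requiring flawless SNP linkage forfeits nearly a third of known, phaseable germline deletions in such libraries; whether somatic deletions fare alike is undetermined. Accepting one reference-looking read on the deleted haplotype approximately halves that loss but adds false positives. We will measure germline recovery both ways in several neurons per group. Unless acceptance recovers substantially more, strict linkage will stand. Otherwise, we will accept that read and give each neuron the lowest support threshold with an estimated false discovery rate under 10%.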